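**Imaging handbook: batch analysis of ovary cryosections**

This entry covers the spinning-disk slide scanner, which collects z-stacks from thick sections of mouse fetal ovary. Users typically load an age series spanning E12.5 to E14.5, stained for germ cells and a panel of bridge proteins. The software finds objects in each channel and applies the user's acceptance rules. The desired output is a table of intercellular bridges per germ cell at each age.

The usual rule accepts only TEX14/RacGAP double-positive objects, which discards young bridges and fakes a developmental rise. TEX14 reaches only about half of bridges at E12.5, against roughly 90% at E14.5.

1. Detect objects using RacGAP alone, because it labels bridges earlier.
2. Keep those joining two germ cells in three dimensions, because midbodies and remnants also stain.
3. Divide by germ cells in that volume to obtain abundance.
4. Report the fraction with any TEX14 separately, because it reflects maturity. Measure it at every age, since the expected values are thinly documented.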